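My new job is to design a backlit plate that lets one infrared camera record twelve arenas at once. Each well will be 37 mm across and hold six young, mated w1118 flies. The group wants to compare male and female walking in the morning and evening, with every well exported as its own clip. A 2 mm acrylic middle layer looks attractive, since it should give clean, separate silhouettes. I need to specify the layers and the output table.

Twelve identical wells won't protect me from something that acts unequally on the sexes. With these flies, 2 mm of headroom gives less straight paths and more central moving time than 3 mm. Against normal variation, the locomotor change is around one and a half times as large in females. The plate could build that into every comparison. Perhaps females are more cramped because they're bigger, but that is unproven, so sorting by size is no dependable escape.

I'll specify 3 mm from floor to cover and accept some merged silhouettes. Each well gets a single sex, genotype and treatment. The table will average every metric over the six flies and treat each well's clip as one observation. If the tracker confuses two flies, both still contribute to the same mean. That costs me individual histories, and I'll inspect some footage for any who-meets-whom measures.

I also need separate columns for the outer 3 mm and the centre, because whole-well values can bury changes in males' central movement and spacing. The drawing goes out with a 3 mm middle layer.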